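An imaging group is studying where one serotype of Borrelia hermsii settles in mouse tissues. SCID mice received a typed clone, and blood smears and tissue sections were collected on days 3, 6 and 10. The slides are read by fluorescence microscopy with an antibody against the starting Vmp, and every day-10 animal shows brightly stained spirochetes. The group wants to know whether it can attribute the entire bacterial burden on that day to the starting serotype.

Bright staining establishes that the founder persists, but cells bearing another Vmp may be invisible. Such cells arise by spontaneous gene conversion. With no antibodies to clear the founder, old and new serotypes coexist, so plan for mixtures by day 10.

To reveal them, counterstain every spirochete for a conserved antigen such as flagellin. If N cells carry that stain and k of them lack founder staining, the apparent variant fraction is k/N. Stain the inoculum alongside to estimate labeling failures, and confirm suspected variants by typing the vmp expression locus.

The required count follows from sampling. At variant fraction f, a random cell is a founder with probability 1 − f. Thus n independent cells include a variant with probability 1 − (1 − f)^n. About 60 cells give a 95 percent chance of encountering a 5 percent variant.

Score each animal separately, and base serotype claims on the earliest adequate samples. Check day 3 too, since the sparse evidence for undetectable switching then comes from immunocompetent animals.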